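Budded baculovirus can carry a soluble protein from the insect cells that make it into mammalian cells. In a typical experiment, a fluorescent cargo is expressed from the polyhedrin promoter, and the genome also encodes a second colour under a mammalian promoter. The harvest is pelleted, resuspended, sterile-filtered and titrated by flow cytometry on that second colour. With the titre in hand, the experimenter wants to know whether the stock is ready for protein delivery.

Start from what each signal requires. Reporter expression needs a genome to reach the nucleus. Protein delivery also needs cargo to stay trapped between nucleocapsid and envelope. A particle that spills its cargo may therefore still count towards the titre. Filtering concentrated stock can severely reduce protein delivery while barely lowering titre, probably by shearing the loose envelope, although that mechanism is unproven.

It follows that the filter belongs before concentration. Clarify at 4,000 × g for 10 minutes, pass the dilute supernatant through 0.45 µm PVDF, and pellet in sterile tubes at 80,000 × g for 90 minutes. Resuspend gently in ice-cold sterile PBS, aliquot aseptically without refiltering, and culture a sample for contamination.

It also follows that readiness takes two measurements. Read cargo in recipient cells at 4–8 hours and reporter at 24 hours. To judge any handling step, compare treated and untreated portions at equal, non-saturating transducing units per cell. Less cargo with the same reporter signal indicates cargo loss. Fluorescence in the tube cannot reveal this, since escaped protein still glows.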